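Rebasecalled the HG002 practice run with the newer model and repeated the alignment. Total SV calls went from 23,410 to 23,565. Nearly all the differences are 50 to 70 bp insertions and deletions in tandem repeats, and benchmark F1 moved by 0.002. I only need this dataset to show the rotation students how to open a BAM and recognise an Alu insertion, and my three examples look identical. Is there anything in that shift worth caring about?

No, nothing in that shift matters for your lesson. An extra 155 calls is a change of about 0.7%, and it sits just where you'd expect a new basecaller to make a difference. In tandem repeats, small changes in the reads alter where the aligner places gaps, and events near the usual 50 bp cutoff slip in or out of the call set. An F1 change of 0.002 fits that picture. Full-length Alu insertions are around 300 bp and your three look identical, so use the new BAM and carry on.

For the students, save an IGV session with the three loci bookmarked, and keep the BAM index alongside the BAM. Hide indels shorter than about 10 to 20 bp, turn on quick consensus mode and label the large insertions, so that the event stands out from the read errors. If the reads are haplotagged, grouping by the HP tag makes a heterozygous insertion particularly easy to see.

Have them look for an insertion of roughly 300 bp at the same position in several reads, then copy the inserted sequence and find the poly(A) tail, which appears as poly(T) at the start if the element is in the opposite orientation. They can confirm its identity in Dfam and look for the short target site duplication. It's worth warning them that the RepeatMasker track describes the reference, so it won't annotate the inserted Alu itself.

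If they're working on laptops, extract about 20 kb around each example with samtools view and index the result, which gives you a file small enough to hand round in seconds.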